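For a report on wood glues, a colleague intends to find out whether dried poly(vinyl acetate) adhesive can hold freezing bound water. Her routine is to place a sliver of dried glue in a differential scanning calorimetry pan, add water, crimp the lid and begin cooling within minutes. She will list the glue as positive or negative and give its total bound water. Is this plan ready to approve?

It needs a soaked sample first. Surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C test negative by her routine, even at −60 °C. After a week's immersion they show freezing bound water near −45 °C and more bound water in total.

Why does waiting matter? Those films take up water over days, so minutes of contact are too few. Whether the water merely fills existing sites or also changes the film is unsettled, but the choice of preparation doesn't depend on the answer.

The acrylic behavior may or may not extend to her glue, so she should check it. She should weigh a dry sliver, immerse it in excess water for a week, and reweigh it at loading to find total water. A matching sliver gets a similar amount of water just before scanning. Both should run between −60 and 60 °C at 5 °C/min and be read on cooling, with bound water calculated as total minus free. If fresh wetting gives a weaker cold peak or loses it, preparation matters.

Approve the plan with that addition, and have her list the soaked result and its soak time.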